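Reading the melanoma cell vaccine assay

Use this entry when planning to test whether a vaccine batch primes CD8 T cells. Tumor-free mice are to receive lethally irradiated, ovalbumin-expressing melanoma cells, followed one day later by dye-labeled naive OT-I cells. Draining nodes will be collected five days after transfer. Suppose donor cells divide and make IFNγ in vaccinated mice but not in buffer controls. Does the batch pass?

1. Confirm what the result must represent. Next-day transfers can mislead when used to judge established lung melanoma, where nodules can activate CD8 cells yet yield few IFNγ producers in tumor-free nodes. Results on that differ among labs, so such projects should check their own model with a day 7 transfer and a noninvasive line. Here the cells are lethally irradiated and establish no nodules. The response to freshly injected material is the thing being tested, so keep the next-day transfer.

2. Gate on donor cells and compare dye dilution with the buffer controls. Division confined to vaccinated mice shows that the batch supplied antigen.

3. Read IFNγ after five hours with secretion inhibitors and peptide-pulsed dendritic cells. This is scored separately because division alone does not establish function.

4. Record the outcome without adding later transfer groups, since there is no established tumor for them to sample. With division and IFNγ both clearly above the controls, pass the batch for CD8 priming.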